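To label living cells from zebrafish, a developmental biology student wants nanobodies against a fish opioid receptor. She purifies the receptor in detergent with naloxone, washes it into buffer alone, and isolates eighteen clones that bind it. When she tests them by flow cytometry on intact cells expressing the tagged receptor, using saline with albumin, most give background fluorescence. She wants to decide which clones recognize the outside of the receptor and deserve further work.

Question 1. How can a clone bind purified receptor yet leave cells unstained?

Detergent exposes both faces, so the clone may recognize the cytoplasmic one. Alternatively, it may enter the outer pocket and need contacts with a drug to bind tightly. Leftover naloxone, or a shape the empty receptor adopts in detergent, could have favored its selection, though neither cause is proven. Both kinds of clone look negative on drug-free cells.

Question 2. What experiment separates these possibilities?

She should stain all eighteen with several ligands in parallel.

1. Prepare vehicle, naloxone, any ligand used during expression, an agonist, and at least two other antagonists varying in size and substituents. Vehicle and naloxone matter most. Even the closely related naltrexone cannot stand in for naloxone.
2. Preincubate cells for 30 minutes at 4°C, starting with 10 µM ligand. Check that L/(L + Kd) stays near 0.99, using the diluted concentration L and the Kd at the fish receptor. A Kd of 200 nM, for example, requires about 20 µM after dilution.
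3. Add an equal volume of nanobody for a final 250 nM, and incubate for one hour.
4. Keep ligand saturating, typically at 5 µM, in the washes, secondary stain, and acquisition buffer.
5. Gate on the surface tag. Begin with a threshold of fivefold over receptor-negative cells in the same ligand.

Question 3. How should she interpret and follow up the patterns?

Staining with or without drug is ligand-independent, staining lost with drug is ligand-blocked, and staining that requires drug is ligand-dependent. All three indicate extracellular binding. Clones negative everywhere stay unassigned until tested on permeabilized cells, and these may be numerous because she did not enrich for the outer face.

She should confirm dependent clones by titration with and without their partner drug. As possible allosteric modulators, they also merit signaling assays with that drug present and radioligand dissociation measurements, since dissociation can slow without an obvious signaling change.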